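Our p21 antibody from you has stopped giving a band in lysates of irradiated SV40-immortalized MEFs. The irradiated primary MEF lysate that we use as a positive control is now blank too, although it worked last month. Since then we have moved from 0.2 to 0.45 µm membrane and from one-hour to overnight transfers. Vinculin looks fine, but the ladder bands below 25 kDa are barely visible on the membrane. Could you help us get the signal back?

The likeliest cause is that p21 is passing through the membrane during transfer. Small proteins are retained less well by 0.45 µm pores, especially overnight, which fits your faint low ladder bands and blank positive control. Vinculin, at about 120 kDa, would be largely unaffected.

Here is what I recommend for the next blot:

1. Return to 0.2 µm membrane and your one-hour transfer, typically 100 V in a cold wet tank. Use buffer with 20% methanol and no SDS to help small proteins bind. If you use PVDF, wet it in methanol first.
2. Load 20 to 40 µg of lysate on a 12 to 15% or gradient gel, including your positive control, and stop before the dye front runs off.
3. Put a second membrane behind the first and stain both with Ponceau S. Small proteins or ladder bands on the second sheet show that material is passing through.
4. Probe at the dilution that worked last month, freshly prepared, overnight at 4°C.

If you need to transfer overnight, keep the 0.2 µm membrane and start at about 20 V in the cold, checking with the backing sheet.

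Should the small ladder bands return but the control stay blank, the lysate may have degraded, particularly after repeated thawing. Prepare fresh lysate with protease inhibitors from primary MEFs about 6 hours after 10 Gy, and freeze it in single-use aliquots. If that is also blank, try a fresh antibody aliquot, then send us the lot number, storage details and blot images so we can look into the antibody itself.

Please judge the fix by the primary MEF control. SV40 large T antigen inhibits p53, so your immortalized cells may show weaker p21 even when the blot is working well. They aren't p53-null, though, and can still induce p53 targets under strong, persistent damage. A single irradiation may not be enough, so if their band stays weak, compare Cdkn1a (p21) and Mdm2 by qPCR in irradiated and untreated cells before attributing it to large T.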